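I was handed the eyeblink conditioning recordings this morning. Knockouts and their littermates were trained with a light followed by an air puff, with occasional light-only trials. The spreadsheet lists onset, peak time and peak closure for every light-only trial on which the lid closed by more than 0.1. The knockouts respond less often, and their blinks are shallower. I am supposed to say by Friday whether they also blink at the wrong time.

Fewer, shallower blinks with a 0.1 cutoff worry me. Random lid twitches clear that cutoff too, and they will form more of the knockouts' detections, dragging onset and peak toward mid-window even if learned timing is normal.

I'll plot amplitude against latency by genotype, looking for small events scattered everywhere and checking that sizes overlap. My main model for each latency will be `latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`, using each trial's raw amplitude. I'll show the unadjusted fit too, since adjustment could hide a real change in both size and timing.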